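How long must nothing happen before we conclude that nothing will? Some cancer lines ignore an inhibitor of the enzyme MTAP for six days, long enough for a known sensitive line to respond. By day twelve they too are highly sensitive. Extra enzyme production possibly buys them the interval.

In thick spinal cord slices at room temperature, the drug ZD7288 can need about ninety minutes to block its target current, probably in part because it reaches deep cells slowly. The brief exposure used for thinner, warmer slices makes neurons that rely on the current appear independent of it.

In each, a quick case sets the clock and a slow one is mistaken for a nonresponder.

**Worked case**

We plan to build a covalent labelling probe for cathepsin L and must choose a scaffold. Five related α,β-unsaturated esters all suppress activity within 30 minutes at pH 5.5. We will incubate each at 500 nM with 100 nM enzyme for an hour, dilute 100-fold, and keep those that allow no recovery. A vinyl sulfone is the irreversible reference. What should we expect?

The reference, like the sensitive cell line, should respond on time, without showing that the hour suits anything else. Some esters may match it. Others may give back much of the activity and be discarded, although they would eventually inactivate the enzyme. Unlike the drug in the slice, they already act on their target, and the delay probably lies in forming the bond. Watching inhibition level off therefore won't reveal it.

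A mild Michael acceptor can need hours to make rapid inhibition irreversible, so progress curves cannot fix the preincubation. Dilute after 12 hours as well as 1, each against an equally aged vehicle control, because untreated enzyme can lose around 40% in that time. Keep scaffolds whose recovery falls towards zero as provisional slow inactivators, and seek the adduct by mass spectrometry. Call an ester reversible only if recovery remains substantial and steady.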